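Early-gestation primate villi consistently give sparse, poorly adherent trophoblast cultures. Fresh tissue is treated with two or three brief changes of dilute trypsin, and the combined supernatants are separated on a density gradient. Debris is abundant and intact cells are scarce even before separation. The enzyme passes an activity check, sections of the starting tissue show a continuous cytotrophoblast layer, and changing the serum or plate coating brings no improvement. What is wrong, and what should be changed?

The tissue is most likely underdigested. Brief, dilute trypsin probably just strips the overlying syncytium, which breaks into debris, while the cytotrophoblasts stay on their basement membrane and are discarded with the remnants.

To confirm this, section the leftover villi and stain with H&E or for CK7. If the layer is still there, change the digestion:

- Mince finely and wash well, because blood and serum inhibit trypsin.
- Digest at 37°C with 0.1 to 0.2 mg/mL DNase I. For rhesus, use 0.1% then 0.2% trypsin for 10 minutes each, unshaken, then six 30 minute rounds of 0.2%, shaking gently.
- Quench each harvest in serum immediately and examine it separately. Rounds 4 to 8 can be much richer and purer than the first three, though the cutoff may shift with species or trypsin strength.
- Continue until the release of intact mononuclear cells falls off, then pool only the rich fractions for the gradient.
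- Co-stain for CK7 and vimentin after 24 hours in culture, aiming for 90% CK7-positive, vimentin-negative cells. Early fractions can contain many double-positive cells, so CK7 alone overstates purity.

If cells remain attached, follow with collagenase at about 1 mg/mL for 15 to 20 minutes. Expect more stromal contamination from this step.

If the remnants are already bare, the cells are being lost after release. Stringy supernatants point to trapping in DNA and call for more DNase, while many dead cells call for gentler mixing and faster quenching.

Attachment should improve once there are enough intact late-round cells to plate densely, at around 200,000 per cm².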